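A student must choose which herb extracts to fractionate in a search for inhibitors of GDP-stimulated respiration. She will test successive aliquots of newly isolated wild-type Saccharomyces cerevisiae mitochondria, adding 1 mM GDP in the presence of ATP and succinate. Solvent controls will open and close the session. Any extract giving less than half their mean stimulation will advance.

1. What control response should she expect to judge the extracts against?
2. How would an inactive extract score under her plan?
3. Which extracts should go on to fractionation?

1. She should first run an untreated trace and report it apart from the controls. Respiration roughly doubles in that trace, but the later responses, her proper reference, are rises of about a quarter.

2. It could advance. Rises near 100% and 25% average about 60%, making an ordinary 25% look strongly inhibited. Reordering merely hands the large response to another sample.

3. She should repeat solvent traces about 20 minutes apart until consecutive responses agree, then interleave extracts and solvent, ending with solvent. She should fractionate only extracts that pass against this confirmed plateau.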